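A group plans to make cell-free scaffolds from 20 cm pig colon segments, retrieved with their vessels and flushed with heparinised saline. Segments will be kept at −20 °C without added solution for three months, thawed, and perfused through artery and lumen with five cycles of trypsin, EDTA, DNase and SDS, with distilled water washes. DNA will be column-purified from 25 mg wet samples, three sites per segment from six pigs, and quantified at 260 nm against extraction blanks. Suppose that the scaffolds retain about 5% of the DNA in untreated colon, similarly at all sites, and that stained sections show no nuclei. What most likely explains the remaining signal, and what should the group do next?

Frozen storage is one possible influence, since ice can damage small vessels and leave regions poorly perfused. To explain the signal, it would have to shelter roughly a twentieth of the tissue, which should produce patches of surviving nuclei or differences between sites. Neither is seen. Freezing also ruptures cells, generally helping their removal, and the thin colon wall receives reagents from the lumen as well as the artery. Storage is therefore an unlikely cause.

The next question is whether the absorbance really represents DNA. At a rough 1 µg per milligram of wet native tissue, a 25 mg sample contains 25 µg, and 5% is a little over 1 µg. In 100 µL, that gives an absorbance of about 0.25, comfortably above an ordinary blank. Column purification removes most protein, and SDS absorbs little at 260 nm, so contaminants are unlikely to supply most of the reading. Absent nuclei are no contradiction, because dispersed DNA fragments can cling to matrix without being evident in sections.

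Wet weight does limit the interpretation, because processing changes both water content and solid mass. The result is a concentration ratio and does not mean that exactly 95% of the original DNA was removed. On the rough figures above, 50 ng per milligram wet would be several hundred nanograms per milligram dry, above the usual benchmark of 50.

The remaining signal is most likely real, fragmented DNA retained throughout the matrix after cell lysis. The group should measure it with a double-stranded DNA fluorescence assay on digests of freeze-dried, weighed scaffold, and check fragment length on a gel against the customary 200 base pair limit. If it is too high, they should improve the DNase step, washing out trypsin, EDTA and SDS beforehand and supplying magnesium and calcium, then extend the final washes. These results give no reason to change the storage.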